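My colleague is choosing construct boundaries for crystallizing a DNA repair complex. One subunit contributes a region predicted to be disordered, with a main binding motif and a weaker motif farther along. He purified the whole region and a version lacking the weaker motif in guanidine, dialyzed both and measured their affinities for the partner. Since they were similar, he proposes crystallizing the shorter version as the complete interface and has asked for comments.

The proposed trimming is premature, because both constructs passed through guanidine. The longer one may depend on local structure to present its two motifs simultaneously, and dialysis does not guarantee recovery. It would then behave much like the short version, exactly as it would if the weaker motif were unimportant. He could end up solving only part of the interface.

The essential change is to purify both constructs from the soluble fraction after cold lysis, with no denaturant or heating at any stage. An anchor-inactivated control should be made alongside them. He should confirm intact masses and repeat the affinity measurements without wash steps.

He also needs to test the second pocket directly, since overall affinity can hide most of a defect there. He should bind a fluorescent pocket-specific peptide to the partner and titrate in each construct. If the native long version binds more tightly than the short one and has a competition constant near its overall dissociation constant, both motifs belong in the crystal. Nobody knows how widespread this sensitivity is, so he should include the old long preparation to see whether guanidine mattered.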